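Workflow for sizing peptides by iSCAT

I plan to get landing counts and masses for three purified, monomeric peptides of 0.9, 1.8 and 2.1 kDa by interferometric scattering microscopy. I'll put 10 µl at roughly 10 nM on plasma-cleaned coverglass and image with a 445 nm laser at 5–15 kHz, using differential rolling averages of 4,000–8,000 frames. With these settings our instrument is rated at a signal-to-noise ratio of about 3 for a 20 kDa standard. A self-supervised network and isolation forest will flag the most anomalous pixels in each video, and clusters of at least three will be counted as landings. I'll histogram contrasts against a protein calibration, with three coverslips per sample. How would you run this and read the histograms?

If I imagine getting three reproducible histograms that turn out to be wrong, I first suspect the step that decides what counts as a landing. Contrast scales roughly with mass, so a signal-to-noise ratio of 3 at 20 kDa becomes about 0.14, 0.27 and 0.32 for these peptides. Reaching 3 would take roughly 90 to 500 times more photons, and drift would defeat that much extra averaging. A network might gain a factor of two or so, but I need ten to twenty.

The isolation forest will still flag something, because every video has most anomalous pixels. Requiring three together offers little protection, since speckle and drift are spatially correlated and rolling averages make fluctuations persist. The selected noise will cluster near the detection threshold, and the protein calibration will convert it into a convincing mass. Three coverslips would agree because they share that noise, while the larger standards would behave perfectly. Occasional aggregates or contaminants could add real landings, but those would not represent monomers.

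I therefore expect similar histograms for all three peptides, with peaks set by the threshold and counts unrelated to monomer landings. I would not read either masses or counts from them. To demonstrate this, I would process buffer blanks and a dilution series with one fixed threshold, and insert simulated 1–2 kDa landings into blank videos, expecting recovery near chance. For the actual measurements, I would use LC-MS or MALDI for mass, and labelled peptides with single-molecule TIRF for landing counts.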